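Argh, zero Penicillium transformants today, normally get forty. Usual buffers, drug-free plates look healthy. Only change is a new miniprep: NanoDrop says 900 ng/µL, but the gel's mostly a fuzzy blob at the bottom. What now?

That blob is almost certainly RNA, so you probably added far less plasmid than you thought. NanoDrop counts RNA as well as DNA, and your healthy drug-free plates suggest the protoplasts were fine. The usual culprit is resuspension buffer with missing or tired RNase A.

1. Check what you have. Treat a few microlitres with DNase-free RNase A at about 100 µg/mL for 20 minutes at 37°C. Run it beside untreated prep, a single-cutter digest and some old plasmid if any remains. If the blob disappears, it was RNA. Estimate the plasmid from the linear band against the ladder, or use a Qubit dsDNA assay.

2. If there's a decent band of the right size, rescue the prep. Treat it all with RNase, then clean it on a column or by PEG precipitation and measure again. The cleanup matters because digested RNA still absorbs at 260 nm.

3. If there's hardly any plasmid, make it again, which I'd start tonight anyway. Grow a fresh colony with fresh antibiotic, and use resuspension buffer with 100 µg/mL RNase A. A midiprep is worthwhile if you need several micrograms per transformation.

4. If the blob survives RNase, it's probably degraded DNA. Reprep with fresh solutions, include the optional nuclease-removal wash, and use an endA-negative host such as DH5α.

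For the repeat, use your usual DNA amount based on the gel or Qubit, and run a known good plasmid and a no-DNA control on the same protoplasts. If only the old plasmid works, check the new one by diagnostic digest or sequencing. If both fail, make fresh PEG and check the selection plates.

Keep today's plates a few more days in case a straggler appears, since one may be all you need. And check the RNase tick box on that buffer bottle before anyone else uses it.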